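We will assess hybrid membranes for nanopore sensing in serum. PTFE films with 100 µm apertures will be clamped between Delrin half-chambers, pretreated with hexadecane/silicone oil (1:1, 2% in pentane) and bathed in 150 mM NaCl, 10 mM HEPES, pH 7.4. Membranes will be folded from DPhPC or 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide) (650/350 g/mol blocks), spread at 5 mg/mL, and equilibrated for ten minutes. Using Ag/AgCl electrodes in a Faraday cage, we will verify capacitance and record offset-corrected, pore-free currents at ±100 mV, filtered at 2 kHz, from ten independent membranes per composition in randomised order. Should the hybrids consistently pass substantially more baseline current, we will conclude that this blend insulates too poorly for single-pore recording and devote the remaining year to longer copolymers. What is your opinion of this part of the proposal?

A year's work would rest on this comparison, so it matters where any extra current actually flows.

Electrode offsets and electrical pickup are unlikely explanations, given the correction, shielding and measurements at both polarities. A 100 mV bias is ordinary for these membranes, and randomisation should spread chamber drift across both groups. Omitting serum is reasonable when the question is basic insulation. The short polymer could form a leaky mixture with DPhPC, but its hydrocarbon core should still be a substantial barrier to ions, so poor insulation is not a foregone conclusion.

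The harder problem is that you measure the membrane and its seal to the PTFE in parallel. A folded membrane depends on an oil annulus at the aperture rim, and identical pretreatment need not give both compositions an equally good seal. Polybutadiene can take up hexadecane but mixes poorly with silicone oil, so the hybrid may redistribute the oils, wet the rim differently or leave defects there. Such leakage could recur in all ten membranes. Capacitance would not exclude it, because that mainly reflects area and thickness. I cannot say that this will happen, but if it does, longer polybutadiene copolymers could inherit the same problem.

There is also a gap between leaking more than DPhPC and leaking too much. DPhPC is an exceptional insulator, and a steady few picoamperes could be a severalfold increase while still allowing useful recordings.

I am fairly confident that the proposed decision rule risks discarding a usable blend, so I would make two changes. First, if the hybrids leak, retest both compositions with hexadecane alone in pentane as the pretreatment, since recovery would implicate the oil or seal. Second, judge the better preparation by whether its noise and drift let you resolve your intended pore's blockades at 2 kHz. Move to longer copolymers only if it still fails that test.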